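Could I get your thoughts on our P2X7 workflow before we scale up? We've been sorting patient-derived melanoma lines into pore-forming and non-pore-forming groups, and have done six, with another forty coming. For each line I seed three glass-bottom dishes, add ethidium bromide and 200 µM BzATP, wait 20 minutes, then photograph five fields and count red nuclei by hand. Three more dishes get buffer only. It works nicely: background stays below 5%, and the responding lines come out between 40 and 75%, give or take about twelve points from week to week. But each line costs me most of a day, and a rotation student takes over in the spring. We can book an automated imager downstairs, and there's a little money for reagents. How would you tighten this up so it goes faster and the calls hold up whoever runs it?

Before scaling up, add a larger dye such as TO-PRO-3. Some cells admit ethidium yet exclude larger dyes, so red nuclei alone don't establish the large pore. This may not apply to melanoma, so retest your responders with both first.

I'd move to black, clear-bottom 96-well plates on the imager and add Hoechst 33342 at about 1 µg/mL so software can count every nucleus. Keep ethidium, 200 µM BzATP and 20 minutes, with a parallel plate for 1 µM TO-PRO-3 (far red). YO-PRO-1 is an alternative larger dye if the filters suit it better. Image every minute or two, since endpoints hide delayed uptake.

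Give each line triplicates of buffer, BzATP, and BzATP after 20 minutes with 10 µM A-740003, which confirms P2X7 dependence. Add one Triton well as a staining control. Six lines then fit in the inner 60 wells, but make two of them a validated pore former and nonresponder on every plate. Aim for 60 to 70% confluence, stagger additions to match the imaging order, and standardize temperature, calcium and magnesium, which all affect uptake.

Save one analysis pipeline, in CellProfiler or the imager's software, that thresholds each dye against its buffer wells and compares onset with the positive control. Check it against hand counts on your six finished lines.

Set the calling rules beforehand. For example, call each dye positive at 20 points above buffer if the antagonist blocks most of that, negative below 10, and indeterminate otherwise. Call a line pore-forming when both are positive. List ethidium-only lines separately, and stimulate them longer to check for slow entry. Require agreement on two separate days, with a third run for unclear lines.

Aliquot enough of one BzATP lot for the whole panel, and have the student run the original six blind from your written protocol before taking over.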